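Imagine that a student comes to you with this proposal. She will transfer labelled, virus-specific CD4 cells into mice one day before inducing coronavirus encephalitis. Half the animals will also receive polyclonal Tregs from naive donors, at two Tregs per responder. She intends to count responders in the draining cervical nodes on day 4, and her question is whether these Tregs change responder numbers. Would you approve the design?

You may remember that one node harvest can mislead in this infection. That happens when Tregs recognize the same epitope as the responders: node counts swing above and below control from day to day, while spleen and brain counts stay low. But look at what she is transferring. Her Tregs are polyclonal, and at two per responder they leave responder numbers unchanged in this model. One harvest gives the same answer as a whole series of counts. So approve it, and have her take absolute node counts on day 4 as proposed.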